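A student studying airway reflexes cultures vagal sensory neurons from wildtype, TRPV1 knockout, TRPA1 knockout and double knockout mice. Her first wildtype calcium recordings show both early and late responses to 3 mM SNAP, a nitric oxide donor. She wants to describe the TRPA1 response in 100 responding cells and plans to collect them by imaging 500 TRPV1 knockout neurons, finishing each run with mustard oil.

A knockout recording reflects both the missing channel and any change in the channels that depended on it. In dorsal root ganglion cultures, TRPV1 deletion can almost erase TRPA1 responses to SNAP, although acute TRPV1 blockade leaves most of them.

**1. Will 500 cells be enough?**

Possibly not. Collecting k responders at rate p takes about k/p cells, so she is assuming that one in five responds. If the rate falls to around one in a hundred, she would need 10,000. That is also roughly the double knockout background, so the extra imaging might yield no real TRPA1 responses. Mustard oil gives little reassurance, because a high dose can work despite reduced sensitivity.

**2. What should she do first?**

She should pilot all four genotypes, recording amplitude and percentage responding during five minutes of SNAP. The threshold belongs at the first minimum after the background peak in the fold-change histogram. She can divide fast from slow onsets at about one minute, adjusting to her own latencies.

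To assign the components, she should give wildtype cells 1 µM BCTC for TRPV1 or 100 µM AP-18 for TRPA1, starting three minutes before SNAP. The decisive comparison is deletion against blockade. A slow response that survives effective BCTC treatment but disappears in TRPV1 knockouts points to impaired TRPA1.

**3. How should she follow up a loss, and how far would it generalize?**

She should compare untreated knockout cells with cells sensitized for ten minutes in 100 µM forskolin and 50 µM m-3M3FBS. Partial recovery shows that the response can occur without TRPV1. Sensitized double knockouts should stay at background while still responding to ATP.

Evidence for the collapse is limited and results vary between labs, so she must check it in vagal neurons. Each new agonist also needs a pilot, since many TRPV1 knockout neurons still respond to lidocaine or hemin.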